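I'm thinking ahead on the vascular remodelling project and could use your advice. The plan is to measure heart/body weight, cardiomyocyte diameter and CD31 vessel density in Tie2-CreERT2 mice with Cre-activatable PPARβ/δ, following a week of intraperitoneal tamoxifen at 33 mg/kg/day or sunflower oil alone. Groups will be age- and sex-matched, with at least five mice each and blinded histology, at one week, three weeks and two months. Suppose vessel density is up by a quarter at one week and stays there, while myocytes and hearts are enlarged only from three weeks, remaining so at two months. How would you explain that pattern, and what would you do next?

The order of events is informative. Your switch acts in endothelium, vessels increase first, and myocytes grow later. Since larger myocytes spread capillaries apart, sustained density also implies that vascular growth keeps pace with the heart.

Oil controls do leave tamoxifen and Cre activation unmatched. Tamoxifen can lower body weight, inflating heart/body weight, but that wouldn't widen myocytes, and a week at this modest dose is unlikely to produce lasting enlargement with a quarter more vessels. The familiar cardiac Cre toxicity involves Cre in myocytes, while endothelial toxicity would tend to reduce vessel growth. Neither fits your pattern well.

I would read this as endothelial PPARβ/δ driving rapid angiogenesis, followed by secondary myocyte hypertrophy, plausibly through paracrine signals or increased perfusion. Next, I'd establish whether that growth is adaptive or harmful using echocardiography, fibrosis staining and Nppa, Nppb and Myh7 expression, with blood pressure to check for altered load. Confirm endothelial induction and proliferation, report capillaries per myocyte and heart weight/tibia length, and include tamoxifen-treated Cre-only mice in that cohort as routine confirmation. Then inhibit angiogenesis during induction, monitoring pressure, to test whether hypertrophy actually requires the new vessels.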